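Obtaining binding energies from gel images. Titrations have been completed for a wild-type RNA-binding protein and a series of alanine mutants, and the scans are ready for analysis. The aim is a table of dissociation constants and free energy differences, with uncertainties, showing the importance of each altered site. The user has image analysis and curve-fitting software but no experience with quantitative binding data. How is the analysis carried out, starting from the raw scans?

Convert each lane to fraction bound, fit for Kd, and calculate energies from the mutant to wild-type ratios.

1. Start with original, unsaturated scans. Box the free RNA and everything shifted above it, including smear, and subtract local background.
2. Calculate fraction bound as f = bound/(bound + free).
3. Fit f = baseline + amplitude × P/(Kd + P) by nonlinear regression, where P is protein concentration. If the RNA is not roughly tenfold below Kd, use the quadratic binding equation.
4. Inspect each fit on a logarithmic concentration axis. Report a lower limit for Kd if binding never approaches saturation.
5. Fit at least three independent titrations separately, then take the mean and standard error (SE) of ln Kd. Exponentiate the mean to obtain Kd, whose error is approximately Kd × SE.
6. Compare band positions with wild type. A slower mutant band, even a single one, may reflect multimers, though charge and shape also affect mobility. Check it by gel filtration at three protein concentrations. If its mass keeps rising or its stoichiometry differs, report apparent Kd and size without ΔΔG, which would mix binding with assembly.
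7. Calculate ΔΔG = RT ln(mutant Kd/wild-type Kd), using the incubation temperature. At 25 °C, RT is 0.592 kcal/mol, so tenfold weakening costs 1.36 kcal/mol. Its uncertainty is RT × √(SE₁² + SE₂²), using the two ln Kd errors.

Tabulate apparent Kd, fold change, ΔΔG, uncertainties and replicate number. Values above about 1 kcal/mol indicate important sites, while changes under twofold are often within experimental error. Check that strongly affected mutants are folded before interpreting them as lost contacts.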